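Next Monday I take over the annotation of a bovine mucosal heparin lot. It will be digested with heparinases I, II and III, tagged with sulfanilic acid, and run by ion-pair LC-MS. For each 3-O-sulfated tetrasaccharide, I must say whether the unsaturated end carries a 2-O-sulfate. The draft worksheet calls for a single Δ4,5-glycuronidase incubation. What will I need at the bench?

I need Δ4,5 2-O-sulfatase. Glycuronidase alone would mislead me, because roughly half the tetrasaccharide peaks it leaves behind in this sort of digest have no terminal 2-O-sulfate. I'll mix 100 µL of tagged digest with 300 µL of 5 mM sodium phosphate, pH 7.0, and give it 20 milliunits of sulfatase for 24 hours at room temperature. Then I'll overlay its LC-MS trace on an equally diluted, untreated one. A peak gets marked 2-O-sulfated on my worksheet only if it falls while a species 80 Da lighter rises.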